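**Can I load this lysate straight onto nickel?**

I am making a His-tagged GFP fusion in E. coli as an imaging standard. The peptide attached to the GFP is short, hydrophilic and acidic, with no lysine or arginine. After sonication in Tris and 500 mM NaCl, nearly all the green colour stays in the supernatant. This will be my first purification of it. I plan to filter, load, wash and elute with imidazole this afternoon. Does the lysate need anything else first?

**Best answer:** Go ahead as planned. Extra treatment is worth considering when a soluble fusion carries a cationic or amphipathic peptide, because such proteins can slip through nickel resin, possibly with their tags masked. For those, mixing unclarified lysate overnight at room temperature with 0.2% sarkosyl can improve capture. Your peptide is acidic and hydrophilic, so that concern does not apply, and the long incubation would only add time and a risk of proteolysis. Keep the sample cold, load it promptly, and run the flow-through, wash and eluate on a gel as usual.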